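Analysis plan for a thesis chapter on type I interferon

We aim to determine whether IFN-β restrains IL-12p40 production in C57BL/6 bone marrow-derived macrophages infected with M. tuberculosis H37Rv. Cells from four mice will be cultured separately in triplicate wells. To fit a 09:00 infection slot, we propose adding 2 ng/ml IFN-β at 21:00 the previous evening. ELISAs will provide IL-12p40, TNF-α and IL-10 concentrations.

The conventional analysis would test for a fall in IL-12p40 on the grounds that IFN-β induces IL-10. That prediction holds for addition at infection but points the wrong way for our evening dose. In these cells, an 8 or 12 h lead raises IL-12p40 even though IL-10 also rises. We will therefore treat each schedule as a distinct treatment.

1. Record the predictions in advance. Addition at infection should cut IL-12p40 by around two-thirds and lower TNF-α. Both pretreatments should raise IL-12p40, with a weaker gain in TNF-α. IL-10 should increase in all three.

2. Split each mouse's cells across three schedules. Separate wells will receive 2 ng/ml IFN-β at 21:00, 01:00 or 09:00, giving leads of 12, 8 and 0 h.

3. Pair every schedule with vehicle wells dosed at the same hour. Any wash or medium change will be applied identically.

4. Infect all treated and vehicle wells together at 09:00 under the approved containment procedure. Collect supernatants at 09:00 the following day, so that every well has had 24 h of infection.

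5. Assay the three cytokines and average the triplicates. For each mouse, schedule and cytokine, calculate log2(treated mean / matched vehicle mean). Positive values indicate an increase.

6. Plot these values by schedule, with means and confidence intervals, counting mice as the replicates. Subtract each mouse's 0 h value from its pretreatment values to estimate the timing effect. Call it a reversal only if the effects fall on opposite sides of zero beyond replicate scatter.

7. Limit the interpretation to what was measured. Pretreatment raises p40 without yielding detectable IL-12p70, so any claim about bioactive IL-12 will require a p70 assay. Whether pretreatment strengthens the response to bacteria or weakens the response to IL-10 remains open, and this design will not decide it.

The chapter will present the three schedules side by side, with a separate conclusion for each.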